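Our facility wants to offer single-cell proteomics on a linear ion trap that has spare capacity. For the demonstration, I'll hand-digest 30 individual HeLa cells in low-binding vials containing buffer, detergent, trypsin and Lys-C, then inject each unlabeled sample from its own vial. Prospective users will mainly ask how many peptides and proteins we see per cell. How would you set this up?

I would supplement the mix with 250 µM dithiothreitol (DTT) and forgo alkylation. Whatever the analyzer, a standard search overlooks peptides that remain disulfide-bonded. In manual digests of single HeLa cells, cysteine peptides are absent from the results without a reductant, whereas DTT brings them back and delivers about a fifth more precursors in all. The gain can't be assumed to carry over to a different instrument such as your trap, and experience differs between labs, so make a comparison part of the demonstration.

Prepare size-matched cells in one batch, half with DTT and half without. After your regular incubation, acidify each digest, using 1 µL of 1.5% formic acid for about 4 µL. Keep the vials chilled and inject in a randomized sequence. Be sure to clear fixed carbamidomethylation, since these cysteines are unmodified, and turn off matching between runs.

Count cysteine-containing precursors, all precursors and proteins in each half, and launch the service with DTT if your trap shows the benefit.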